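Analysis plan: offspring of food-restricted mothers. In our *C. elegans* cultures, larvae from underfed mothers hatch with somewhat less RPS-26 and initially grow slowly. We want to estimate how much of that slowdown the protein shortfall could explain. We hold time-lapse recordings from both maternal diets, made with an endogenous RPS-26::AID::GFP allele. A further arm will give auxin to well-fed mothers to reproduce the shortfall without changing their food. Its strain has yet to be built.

The estimate is meaningful only if the auxin arm really hatches with less protein, and that depends first on the TIR1 driver. An ineffective driver would make ribosomal protein appear to explain nothing.

1. We will make the tag homozygous with *sun-1p::TIR1*, which acts in the germline and early embryo. We will avoid *gld-1p*, which can leave hatchlings unchanged even at 1 mM auxin, and *eft-3p*, which also targets the mother's soma. Evidence for this choice is narrow, so step 4 checks it.
2. Mothers will develop without auxin until L4, then receive 250 µM IAA for 24 hours at 25°C. Untreated and food-restricted groups will be run in this same strain, because the tag affects size.
3. Embryos at the 1.5- to 2-fold stage will enter individual auxin-free chambers with abundant food and be imaged every 10 minutes. We plan about 100 per condition over three experiments.
4. Concentration will be background-subtracted fluorescence divided by area at hatching, normalized to controls. We will titrate around 250 µM to match the dietary deficit, expected to be 10-15%. If high doses change nothing, we will change the driver before interpreting growth.
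5. Volume V will come from straightened outlines, assuming rotational symmetry. After a three-point median filter, robust regression of ln V on time over hours 2.5-6 will give the growth rate g. Later endpoints would dilute the effect, as larvae largely recover during L1.
6. We will check that dimmer individuals grow more slowly and that fluorescence and growth recover together.
7. With deficits matched, we will report (g_control − g_auxin)/(g_control − g_restricted), with its uncertainty and its value in each experiment.

This ratio describes how much of the slowdown is reproduced by hatching with less protein. It does not prove that diet acts this way, or separate reduced maternal loading from degradation in the embryo.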